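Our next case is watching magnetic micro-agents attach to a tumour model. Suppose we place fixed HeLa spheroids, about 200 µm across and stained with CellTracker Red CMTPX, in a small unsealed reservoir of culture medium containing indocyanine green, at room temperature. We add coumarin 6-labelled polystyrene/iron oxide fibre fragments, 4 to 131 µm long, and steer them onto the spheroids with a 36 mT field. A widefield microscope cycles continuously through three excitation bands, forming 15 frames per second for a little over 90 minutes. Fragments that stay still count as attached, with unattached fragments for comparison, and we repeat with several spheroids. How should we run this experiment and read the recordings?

My first concern is whether the liquid stays put for 90 minutes. A small open reservoir evaporates even at room temperature, and here the light is always on, with indocyanine green converting much of what it absorbs into heat. Roughly, 10 mW absorbed over that period supplies enough energy to evaporate 20 µL. That would be minor in millilitres, but substantial in tens of microlitres. I would expect drift, changing focus and concentrating dye, and possibly a receding meniscus that drags specimens or ends the recording early.

That also affects the scoring. An attached fragment could travel with a drifting spheroid, while a loose one could lie still on the floor or become stranded. The unattached comparison fragments won't fully correct this, because flow and friction vary with position and fragment length.

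I would therefore seal the reservoir with a coverslip after loading, or use a closed chamber, minimise the illumination, and confirm in a full-length trial that the liquid level holds. I would track fragments relative to their spheroid and count them as attached only if they stay with it during a magnetic challenge that moves similar free fragments. In any open recording, I would discard everything after shrinkage or collective drift begins. The conclusions would apply to fixed spheroids only.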